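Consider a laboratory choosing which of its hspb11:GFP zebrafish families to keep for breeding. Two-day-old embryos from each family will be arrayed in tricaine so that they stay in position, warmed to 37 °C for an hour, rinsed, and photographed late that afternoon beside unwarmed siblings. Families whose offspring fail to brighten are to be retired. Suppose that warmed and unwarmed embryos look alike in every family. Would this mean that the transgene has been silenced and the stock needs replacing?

Such a result would not justify retiring any fish, because a fully functional line behaves the same way. Routine tricaine (643 μM) abolishes this reporter's response to an hour at 37 °C, even when the drug is present only for that hour. Rinsing afterward does not rescue the signal. The proposed test therefore makes good families and silenced families look identical.

The probable explanation is that mild heat switches on the reporter by increasing muscle activity, which the anesthetic prevents. Whatever the mechanism, responsive embryos brighten clearly when heated without it.

To make the breeding decision, collect fresh clutches and divide each at 48 hours post-fertilization. Heat half at 37 °C for one hour in plain embryo medium, and leave half at rearing temperature. Use separate wells to keep track of individuals, and include a known responsive family if one is available. After 4–5 hours, anesthetize all groups alike and photograph them straight away at fixed settings. Keep the families whose heated embryos outshine their unheated siblings in this test.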